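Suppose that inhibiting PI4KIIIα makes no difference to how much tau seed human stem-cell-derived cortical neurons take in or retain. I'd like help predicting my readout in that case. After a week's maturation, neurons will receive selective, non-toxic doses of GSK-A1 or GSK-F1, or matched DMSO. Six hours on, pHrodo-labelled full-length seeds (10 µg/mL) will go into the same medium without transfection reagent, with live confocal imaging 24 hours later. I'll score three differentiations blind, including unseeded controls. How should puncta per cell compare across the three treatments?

pHrodo is dim at the neutral pH of culture medium and brightens as labelled material reaches acidic endosomes and lysosomes. A punctum therefore marks seed that has been internalised and is sitting in an acidic compartment, while seed stuck to the cell surface contributes little.

Could the inhibitors lower the count by disturbing those compartments, even with uptake unchanged? They would have to remove them or raise their pH enough to push puncta below your detection threshold, as bafilomycin can. There is little reason to expect that here. PI4KIIIα mainly supplies PI4P at the plasma membrane, whereas endosomal and lysosomal PI4P comes largely from the type II kinases, and acidification is driven by the V-ATPase. Selective, non-toxic doses should leave that machinery working. After 24 hours, much of the seed will also have collected in late endosomes and lysosomes at roughly pH 4.5 to 5.5, where a small pH shift would alter brightness somewhat but leave most puncta countable.

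You should therefore see about the same number of puncta per cell with GSK-A1, GSK-F1 and DMSO. All three seeded groups should show clear puncta, with unseeded controls close to zero. Absolute counts may vary between differentiations, so compare each inhibitor with its own matched DMSO wells and expect ratios scattered around one.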